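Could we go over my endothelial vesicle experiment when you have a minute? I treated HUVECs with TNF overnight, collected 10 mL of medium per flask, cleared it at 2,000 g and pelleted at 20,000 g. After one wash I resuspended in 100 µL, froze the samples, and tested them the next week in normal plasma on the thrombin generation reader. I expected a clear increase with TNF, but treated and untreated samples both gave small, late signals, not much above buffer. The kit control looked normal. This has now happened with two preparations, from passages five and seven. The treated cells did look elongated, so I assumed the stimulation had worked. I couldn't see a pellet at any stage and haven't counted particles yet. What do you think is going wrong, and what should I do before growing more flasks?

Most likely you have too few vesicles reaching the well. Yields from 10 mL of HUVEC medium are small, and an invisible pellet is easily lost in the wash. Elongation suggests the TNF worked, but doesn't prove tissue factor induction.

Before growing more, use your leftovers:

- Count particles against a buffer blank, including any saved supernatants. Low final counts point to poor yield or loss.
- Rerun with 4 µM phospholipid and no added tissue factor. A TNF difference appearing here means phospholipid was limiting. Confirm it with a tissue factor blocking antibody.
- Separately, add 1 pM tissue factor with minimal phospholipid to reveal the vesicles' phospholipid activity.
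- Spike a sample into the kit control. Suppression suggests heparin carryover, if your medium contains it.
- If counts are reasonable, try blocking the plasma's tissue factor pathway inhibitor, which damps weak triggers. Preincubate plasma with inhibitory antibodies (start at 100 µg/mL, 15 minutes, 37°C), omit phospholipid and corn trypsin inhibitor, and check that treated blanks stay flat.

Next time, pool 30 to 50 mL per condition in heparin-free medium, spin for 30 to 45 minutes, mark the pellet side, leave a little liquid behind and resuspend in 50 µL. Use passages two to four, since the tissue factor response can fade, and fresh TNF at 10 ng/mL. Cellular tissue factor peaks around four to six hours, so test a cell lysate then, and collect medium at six and 24 hours.

If the cells are active but the vesicles remain weak, try a 100,000 g pellet and a factor Xa generation assay.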